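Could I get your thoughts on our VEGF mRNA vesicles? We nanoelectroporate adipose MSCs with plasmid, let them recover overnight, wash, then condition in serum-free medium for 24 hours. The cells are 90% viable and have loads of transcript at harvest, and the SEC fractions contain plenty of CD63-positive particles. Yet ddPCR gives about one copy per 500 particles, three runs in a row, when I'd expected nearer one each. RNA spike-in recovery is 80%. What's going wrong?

My best bet is that you're washing away the loaded vesicles. In nanoelectroporated adipose MSCs, EV mRNA can peak alongside cellular mRNA at about 8 hours and then fall rapidly, while particle release peaks nearer 12 hours. After an overnight recovery, you would collect mostly vesicles that carry very little mRNA even when the cells are full of it. Your viability and spike recovery argue against cell damage or extraction loss.

Run a time course from one poration. Rinse off free plasmid soon after pulsing, go straight into collection medium, and harvest with complete replacement every 4 hours to 32 hours. Include your current schedule and a buffer-only pulse. Measure total copies as well as copies per particle, using DNase and no-RT controls because early samples carry the most plasmid. If the early harvests win, pool those in future, stopping when further intervals add many particles but few copies. Start with 0 to 16 hours, or try stopping at 8 to 12 if loading matters more than yield. Should the cells need serum, use EV-depleted serum with a medium-only blank. Any saved recovery medium is worth testing first.

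If every window is poor, the next suspect is that the mRNA is in vesicles you discard. Most full-length transcript should be in small EVs, but a 10,000 g spin or 0.22 µm filter can lose some. Assay the starting medium, pellets, filtrate and all SEC fractions, and if the loss is in clarification, use just 300 g followed by 2,000 g.

Third, the ratio could be understated. An unrelated spike doesn't test reverse transcription of VEGF, so run a known amount of VEGF transcript and try a thermostable enzyme if it reads low. If you count by NTA, check the medium blank and detergent sensitivity for non-vesicular particles. Neither seems likely to explain 500-fold alone.

If those checks are clean, retune voltage and pulse number against EV copies, since good expression doesn't guarantee good loading. One copy per particle is plausible with early collection but depends on your device, so judge the best harvest by RNase-protected copies and VEGF production in recipient cells.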